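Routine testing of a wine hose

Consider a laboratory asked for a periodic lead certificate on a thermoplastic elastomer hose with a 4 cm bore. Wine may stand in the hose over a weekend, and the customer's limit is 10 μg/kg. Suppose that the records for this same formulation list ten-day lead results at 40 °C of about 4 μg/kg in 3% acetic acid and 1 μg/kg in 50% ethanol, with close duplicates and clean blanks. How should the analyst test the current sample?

The ordinary acetic acid test is sufficient. An elastomer intended for alcoholic or dairy foods normally needs testing in 50% ethanol too, because certain formulations release far more lead or nickel there and can fail despite a good acid result. For this hose, the records settle which liquid is more demanding. Acid gives the higher lead value for the same formulation, time and temperature, and lead is the only element to be certified.

Begin by cutting two specimens. Measure the whole surface of each, counting the inner wall, the outer wall and the cut ends. Immerse them completely in separate polypropylene tubes, allowing 2 mL of 3% acetic acid for every square centimetre. A specimen of 15 cm² thus takes 30 mL. Set up blanks containing only acid and handle them identically.

A weekend is longer than a day, so hold the tubes at 40 °C for ten days. Then collect the liquids, add ruthenium as an internal standard, and make a tenfold dilution with 3.5% nitric acid containing gold at 200 μg/L. Measure lead by ICP-MS and calculate back to the undiluted liquid. As usual, the blanks should be low and the specimens should agree. If either condition is not met, locate the cause and repeat the run.

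Finally, allow for the geometry of the hose. Taking release per unit area to be the same in service, the concentration in use equals the measured concentration times the area-to-volume ratio in use, divided by that ratio in the test. A full cylinder has a wall area per volume of 4 divided by its diameter, which here is 1 cm² per mL. The test ratio is 0.5 cm² per mL.

The analyst should therefore double the acid result and issue the certificate if that figure does not exceed 10 μg/kg.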